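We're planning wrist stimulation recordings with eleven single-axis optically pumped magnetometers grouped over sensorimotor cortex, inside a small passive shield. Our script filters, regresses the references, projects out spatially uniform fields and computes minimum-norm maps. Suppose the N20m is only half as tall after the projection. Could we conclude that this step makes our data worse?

You would be grading a subtraction by its cost alone. When wanted and unwanted patterns overlap, removing one takes some of the other, and only their relative losses reveal whether the measurement has suffered.

Over a small cluster, the N20m is partly uniform, so halving is unsurprising. Leftover environmental interference can fall much further. Dropping the projection could restore a tall peak while letting noise pull the map's best signal-to-noise ratio (SNR) away from the generator.

This step, first-order homogeneous field correction, can improve SNR and localisation despite that loss, so leave it in while you test it. Apply it to the lead field too, and reduce the inversion rank by three. Process identical channels and trials both ways, calculating |peak mean − baseline mean| / baseline standard deviation at sensors and sources. Retain it if that ratio rises across participants and the maximum remains close to the central sulcus.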